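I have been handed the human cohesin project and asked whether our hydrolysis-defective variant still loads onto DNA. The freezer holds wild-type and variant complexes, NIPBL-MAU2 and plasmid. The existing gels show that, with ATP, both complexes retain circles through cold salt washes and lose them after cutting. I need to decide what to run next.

Those gels could reflect a stalled loader-cohesin intermediate, which also encircles DNA and releases it on cutting. Prolonged warm salt should remove that state and spare completed loading. I will split the washed beads in nucleotide-free 500 mM NaCl, keeping half at 32°C for 60 minutes and half on ice, then wash again. Loading is twice the warm-retained DNA over input, compared with no-nucleotide background. These conditions come from fission yeast, so I need a time course showing that my variant's signal levels off while wild type's persists.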